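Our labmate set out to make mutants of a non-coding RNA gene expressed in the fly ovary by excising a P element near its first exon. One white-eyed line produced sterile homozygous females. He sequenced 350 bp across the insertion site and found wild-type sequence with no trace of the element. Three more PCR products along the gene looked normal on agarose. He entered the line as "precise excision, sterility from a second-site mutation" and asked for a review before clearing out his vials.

He should keep the line, because neither half of that entry is established. An excision chromosome can be clean at the site yet carry an indel of a few bases 1–2 kb away. His read could not reach such a change, and his gel could not resolve it. Few such alleles are documented, so only checking will tell whether this is one.

He should amplify overlapping fragments from homozygotes across the promoter, the full transcript and at least 2 kb on both sides, and sequence them all, including the three that looked normal. The parental insertion stock, background strain and any other alleles need the same treatment, since the assembly cannot distinguish new damage from strain variation. Any unique change deserves confirmation by independent PCR, even in a gene with no reading frame.

Meanwhile, he should cross the line to a spanning deficiency. Fertile mutant-over-deficiency females would support his second-site explanation. Sterile ones would implicate the region, calling for rescue to identify the gene and wider sequencing if nothing has turned up. For now, the cause is undetermined.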